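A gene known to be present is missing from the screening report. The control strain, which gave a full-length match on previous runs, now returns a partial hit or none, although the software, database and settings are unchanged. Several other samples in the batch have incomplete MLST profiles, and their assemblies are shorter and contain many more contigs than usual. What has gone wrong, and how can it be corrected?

The batch most likely has too little usable sequence coverage. Thin or uneven coverage fragments assemblies, so genes are split or lost and fall below the reporting threshold. This also explains the incomplete MLST profiles.

Compare read counts, quality and insert sizes with a good run, before and after trimming, then map the control reads to its reference. Depth below about 30x throughout points to low yield, so check library quantification, pooling and loading, and resequence to at least 50x. Adequate average depth with gaps, especially in AT-rich or GC-rich regions, suggests library bias or poor DNA. In that case, remake the libraries from intact, fluorometrically quantified DNA with fewer PCR cycles, or try another kit.

If many reads disappear during trimming, look for adapter dimers, short inserts or poor run quality, and repeat the cleanup, library preparation or run accordingly. If the FASTQs hold fewer reads than the run report lists, recopy them and check that all lanes were merged. If the gene is well covered, check for contamination, and downsample very deep data to about 100x before reassembling.

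Screening reads directly with KMA or ARIBA can recover provisional positives meanwhile. Report no genes as absent from this batch until the control gives a full-length match and each sample passes assembly QC.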